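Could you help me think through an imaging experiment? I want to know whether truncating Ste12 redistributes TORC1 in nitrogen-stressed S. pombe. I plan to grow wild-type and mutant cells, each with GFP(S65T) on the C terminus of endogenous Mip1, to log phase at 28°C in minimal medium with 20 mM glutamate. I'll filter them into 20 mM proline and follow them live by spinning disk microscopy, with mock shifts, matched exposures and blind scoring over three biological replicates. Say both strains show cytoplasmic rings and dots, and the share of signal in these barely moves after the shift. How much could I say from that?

The natural reading is that Mip1, your marker for TORC1, stays in much the same compartments during nitrogen stress, with or without full-length Ste12. The rings are probably vacuole membranes, though you would need a marker such as FM4-64 to name them.

Could the GFP be hiding a response by impairing Mip1? It would have to spare growth and membrane targeting while selectively blocking relocation. Mip1 is essential and your fusion is the only copy, so cells growing normally in glutamate are already using tagged TORC1. Vacuolar rings are also where the complex belongs, and both strains carry the same fusion. That makes the tag an unlikely explanation.

The straightforward reading holds. You can say that neither the proline shift nor the truncation caused a gross redistribution of Mip1 over the period imaged. Compare each strain with its own mock shift, since enlarged ste12 vacuoles can affect the baseline share, and report the spread across replicates. Word it as a finding about location, because TORC1 activity can fall without the complex moving.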